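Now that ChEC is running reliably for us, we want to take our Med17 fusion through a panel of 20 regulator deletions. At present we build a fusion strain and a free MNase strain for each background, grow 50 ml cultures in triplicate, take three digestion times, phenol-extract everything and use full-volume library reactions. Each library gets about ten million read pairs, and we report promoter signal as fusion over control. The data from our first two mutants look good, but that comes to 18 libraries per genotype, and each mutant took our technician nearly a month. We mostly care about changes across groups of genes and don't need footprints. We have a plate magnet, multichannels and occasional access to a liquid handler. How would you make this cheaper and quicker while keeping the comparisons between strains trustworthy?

Drop to one digestion time, but keep triplicates and each background's free MNase control, since deletions can change accessibility. That takes you from 18 libraries per genotype to six.

1. Use your existing data to choose the earliest time with solid enrichment, then downsample. Two to three million pairs will probably preserve your gene group results.
2. Grow 5 to 10 ml cultures, harvest equal cell numbers in mid-log phase, and move into deep-well plates. Start and stop digestion by multichannel, because timing now matters more.
3. Replace phenol with proteinase K and magnetic beads, removing large DNA first and then using a high bead ratio to retain short fragments.
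4. Make half-volume libraries with unique dual indexes, saving the liquid handler for cleanups and pooling.
5. Build strains in parallel, and process one replicate of many genotypes per day. Include wild type each time and keep every fusion beside its control, so batch cannot masquerade as genotype.
6. Before dividing fusion by control, blot both proteins and overlay control tracks across strains. A deletion can raise free MNase expression or cutting, making unchanged Med17 look reduced even after depth scaling. If blots or tracks differ, normalize within each library across the panel: divide signal in the 500 bp upstream of each start site by that in the 500 bp centered on the gene's transcription end site, which is accessible and should lack Mediator. Compare log2 ratios by gene group.

Before scaling up, run wild type and one finished mutant this way and check that the effect sizes match. If small cultures or bead extraction hurt yield, restore just that step.

Controls could later drop to duplicates if they agree tightly. Always score them separately, expecting low, similar ratios across strains. The end site reference fails if a deletion selectively alters accessibility there, so distrust changes that the control shares and confirm key hits by ChIP.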